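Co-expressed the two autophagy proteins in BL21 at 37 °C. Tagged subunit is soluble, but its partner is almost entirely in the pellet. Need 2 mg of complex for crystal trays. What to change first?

Lower the induction temperature first. Grow at 37 °C to an OD600 of about 0.6, cool to 18 °C, then induce with 0.1 to 0.2 mM IPTG for 16 to 20 hours. Slower synthesis gives the partner time to fold and find the tagged subunit before it aggregates.

Test 50 mL cultures at 18 and 25 °C, lysing in 50 mM Tris pH 8, 300 mM NaCl, 5% glycerol and 0.5 mM TCEP. Run total, soluble, pellet and affinity eluate samples on a gel. Judge by how much partner co-elutes, because a heavy pellet doesn't matter if enough complex is soluble.

If cooling isn't enough, work through these in order.

1. The partner may be outpacing the tagged subunit, which is likely if its band is much stronger in the total lysate. Put it on a lower-copy plasmid, or second in a bicistronic construct.

2. The partner may fold poorly by itself. Give it a cleavable MBP or SUMO fusion, and check that it stays soluble and bound after cleavage.

3. The boundaries may be wrong. Use an AlphaFold model of the complex to design three or four constructs that keep the whole interface but lose disordered tails and membrane-binding segments. Amphipathic helices are common in autophagy proteins, and trimming often helps crystallisation too.

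4. If the partner becomes soluble but doesn't co-elute, try 150 mM NaCl or move the tag to the other terminus. Check too whether binding needs phosphorylation or a third subunit.

For the preparation, put the affinity tag on the limiting soluble subunit, so that you don't collect mostly free protein, and finish with size exclusion. Even 0.5 mg of pure complex per litre gets you there with 4 to 6 litres, and 2 mg at 10 mg/mL is enough for several 96-well screens with nanolitre drops.

If two rounds of constructs give no complex, move to co-expression in insect cells.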